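Can you predict a blocker's effect just by knowing its target? Take a labelled antibody fragment carrying a cell-penetrating peptide. An unlabelled competitor should do nothing on cells without the receptor. Yet it can reduce binding there too, perhaps because the fragment also clings to other surfaces.

Or block N-type calcium channels in a neuron's dendrite. Calcium entry can actually rise, because those channels activate potassium channels that end the voltage spike, and a longer spike admits more calcium elsewhere. Each prediction overlooked a second process feeding the signal.

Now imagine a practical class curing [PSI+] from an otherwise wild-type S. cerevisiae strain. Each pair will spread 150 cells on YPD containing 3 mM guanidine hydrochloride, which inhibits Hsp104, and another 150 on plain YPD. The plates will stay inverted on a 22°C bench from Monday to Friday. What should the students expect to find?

Reasoning from the target alone, you would predict equal growth, since Hsp104 is dispensable. But colonies, like bound label or calcium, register a blocker's other actions as well.

What we know from yeast plates, without a proven mechanism, is that 3 mM guanidine is mild at 30°C and inhibitory around 22°C, especially for diluted cells. Expect small colonies or none, and don't let anyone conclude that cool yeast needs Hsp104.

Move the plates to 30°C. If the bench is all you have, rehearse there with 0, 0.5, 1, 2 and 3 mM at 150 cells per plate, and confirm that the highest dose giving reliable colonies still cures.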